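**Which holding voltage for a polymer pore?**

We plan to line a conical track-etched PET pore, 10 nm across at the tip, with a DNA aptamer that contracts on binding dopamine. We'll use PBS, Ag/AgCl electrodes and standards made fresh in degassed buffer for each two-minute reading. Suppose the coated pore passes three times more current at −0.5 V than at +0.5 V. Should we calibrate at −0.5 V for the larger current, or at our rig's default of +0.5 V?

**Best answer**

Dopamine oxidation is the usual worry, but fresh, degassed standards and short readings take care of it.

I'd think harder about the fact that your signal comes from a coating changing size, which alters more than one of its properties. When one event reaches a detector by two routes, and only one route reverses with the operating conditions, the contributions reinforce at one setting and oppose at another. A large baseline doesn't tell you which setting you're in.

Here, contraction packs the DNA's charge more densely and strengthens rectification, so the large current grows and the small one shrinks. The tighter layer probably also slows ions, reducing both currents. At −0.5 V these changes would work against each other, and you could discard a functioning pore because its calibration looks flat.

In aptamer-coated pipettes, the high-current branch can show almost no trend while the low-current branch moves by around 10%. For PET this is only a suspicion, since its wall charge and cone shape may shift the balance.

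So provisionally choose the low-current branch, your +0.5 V, where the two effects should add. To settle it, record full sweeps in buffer and at every concentration, and plot fractional current change separately for each polarity. Dopamine should lower the small current, make log10(|I(+V)|/|I(−V)|) more negative, and do nothing to a pore carrying scrambled DNA. If the positive branch gives the clearer trend, calibrate and run your samples at +0.5 V.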